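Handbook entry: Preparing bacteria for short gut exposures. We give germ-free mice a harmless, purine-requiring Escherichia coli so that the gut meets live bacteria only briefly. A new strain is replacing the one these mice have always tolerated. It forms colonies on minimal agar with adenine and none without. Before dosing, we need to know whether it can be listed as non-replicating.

Find out how little adenine restores growth. The two plates can reveal revertants, but an unchanged auxotroph may multiply on traces of nutrient in the gut.

1. Test the old and new strains together, because the tolerated strain gives you a benchmark.
2. Wash both twice, so that leftover adenine cannot feed them.
3. Inoculate duplicate minimal cultures containing zero adenine or a wide twofold series. Include submicromolar levels, since the low end matters most.
4. Count viable cells at a fixed time, in three independent runs, to separate weak growth from noise.
5. Record where growth first exceeds the zero control and where it plateaus. If the new strain starts far below the old, assume it can multiply in mice and keep the old one.
6. Pilot the actual dose in the intended mice for at least four weeks, with controls and humane endpoints. Count bacteria repeatedly, since expansion can start late.
7. Replate recovered bacteria with and without adenine to distinguish reversion from rescue.

No safe cutoff has been validated, so each strain and host needs checking.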